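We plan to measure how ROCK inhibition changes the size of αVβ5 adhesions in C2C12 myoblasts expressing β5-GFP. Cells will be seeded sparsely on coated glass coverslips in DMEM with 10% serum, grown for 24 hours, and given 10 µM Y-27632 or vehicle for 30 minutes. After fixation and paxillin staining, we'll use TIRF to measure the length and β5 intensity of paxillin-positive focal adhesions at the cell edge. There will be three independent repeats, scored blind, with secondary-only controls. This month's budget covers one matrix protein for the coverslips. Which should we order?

We need a surface that αVβ5 actually binds, and that points toward vitronectin. Fibronectin is the familiar coating for C2C12 cells, but it would mainly recruit α5β1 and other αV integrins, while collagen and laminin would engage different β1 receptors. Before ordering, we should ask whether anything else in the protocol undermines the match.

The serum feeds the cells, but it also supplies vitronectin and fibronectin, and over 24 hours the myoblasts will deposit some matrix of their own. Our surface will therefore never be a single pure protein. That would matter if we were comparing ligands, but we're comparing drug with vehicle on identically prepared coverslips. Serum vitronectin only adds more of the ligand we want, and a deliberate coat makes us less dependent on what happens to adsorb from a particular bottle.

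We also know that αVβ5 on vitronectin can collect in flat clathrin lattices and reticular adhesions, which largely lack paxillin and persist when contractility falls. Pooling those with focal adhesions could hide the response. However, we're already restricting measurement to paxillin-positive structures at the edge, so they should mostly be excluded, and our conclusion will apply to that population. Y-27632 will probably shrink those adhesions considerably, but small peripheral complexes usually remain after 30 minutes, and shrinkage is the effect we're trying to measure. Neither point favors another coating.

Expressing β5-GFP also raises the amount of receptor, which could enlarge adhesions at baseline. Both arms use the same cells, though, and blind scoring across three repeats protects the comparison from our picking especially bright examples. Sparse seeding for one day in serum also gives the myoblasts little reason to differentiate and reorganize their attachments.

We'll order vitronectin and run the experiment as planned. We're confident that it's the right use of this month's budget, because it engages the integrin we've labeled and the existing design already handles the main complication it brings.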